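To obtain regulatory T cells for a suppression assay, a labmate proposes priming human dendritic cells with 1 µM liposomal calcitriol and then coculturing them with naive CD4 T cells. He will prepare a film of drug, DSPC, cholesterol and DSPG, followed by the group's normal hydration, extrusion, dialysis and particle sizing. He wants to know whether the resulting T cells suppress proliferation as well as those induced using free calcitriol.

The customary route is to approve the particles by size and charge and dilute according to the drug put in, but here that would supply around 20 nM instead of 1 µM. Only about 2% of the calcitriol remains in this DSPC formulation after processing. Weak suppression could then be blamed on liposomal delivery when the dendritic cells had simply been underdosed.

He should build the film on DOPC, which retains about 60% and gives particles of similar size and charge. He should then quantify calcitriol in each finished batch by reversed-phase chromatography at 252 nm, measure the lipid, and check that his cells tolerate the lipid and volume needed for 1 µM.

Any DSPC stock that passes this check is still usable, since poorly loaded batches do prime dendritic cells to induce suppressive T cells at a true 1 µM. Equal activity from DOPC has yet to be shown, so his first coculture should confirm it.

He should proceed with DOPC at an assayed 1 µM, alongside free calcitriol and empty liposomes matched for lipid.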